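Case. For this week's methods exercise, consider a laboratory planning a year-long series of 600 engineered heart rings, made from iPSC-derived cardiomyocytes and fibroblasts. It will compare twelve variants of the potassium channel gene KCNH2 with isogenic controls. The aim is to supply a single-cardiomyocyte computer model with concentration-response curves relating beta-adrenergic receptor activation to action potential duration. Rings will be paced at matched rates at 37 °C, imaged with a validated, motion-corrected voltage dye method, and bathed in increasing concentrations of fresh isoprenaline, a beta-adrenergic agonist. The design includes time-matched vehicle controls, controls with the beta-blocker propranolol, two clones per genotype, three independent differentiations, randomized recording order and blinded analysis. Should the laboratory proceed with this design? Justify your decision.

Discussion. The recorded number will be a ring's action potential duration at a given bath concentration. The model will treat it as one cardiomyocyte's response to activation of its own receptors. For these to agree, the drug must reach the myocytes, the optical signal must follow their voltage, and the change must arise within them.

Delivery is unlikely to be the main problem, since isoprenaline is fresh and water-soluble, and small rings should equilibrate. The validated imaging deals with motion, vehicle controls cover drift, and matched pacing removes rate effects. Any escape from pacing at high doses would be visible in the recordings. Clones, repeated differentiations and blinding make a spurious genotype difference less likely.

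That leaves the origin of the change. Cardiomyocytes carry beta-adrenergic receptors that alter their calcium and potassium currents within seconds to minutes, providing a strong, direct route from isoprenaline to action potential duration. The fibroblasts are exposed too, but they do not generate the action potential, and their acute influence should be secondary. They are also present in both variant and control rings, so nothing described gives a reason to rebuild the tissue.

Does it matter that a bath agonist is an incomplete imitation of sympathetic activity? Nerves release transmitters locally, along with co-transmitters, and KCNH2 is expressed in neurons as well as muscle. That would be relevant if the goal were to explain stress-triggered arrhythmia in a patient. Here, however, the stated purpose is to supply a single-cardiomyocyte model with the response to receptor activation. A known concentration of a direct agonist is the appropriate input, and adding nerves would make the dose at the receptor harder to define.

All three conditions are thus reasonably met. Even if each variant has its own control, 600 rings provide about four per clone per differentiation, with each ring yielding a concentration series.

The laboratory should proceed with the design as it stands and report the curves as cardiomyocyte responses to beta-adrenergic stimulation.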